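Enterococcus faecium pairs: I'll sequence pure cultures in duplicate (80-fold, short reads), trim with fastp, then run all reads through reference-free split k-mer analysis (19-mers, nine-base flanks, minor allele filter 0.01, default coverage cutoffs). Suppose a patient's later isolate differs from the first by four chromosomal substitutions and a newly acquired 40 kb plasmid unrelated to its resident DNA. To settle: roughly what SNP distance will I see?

Split k-mer analysis counts a SNP when both isolates contain the same pair of nine-base flanks with a different, unambiguous middle base. Each chromosomal substitution gives one such difference, provided it lies in unique sequence with no other change within nine bases. At 80-fold depth, nearly all such sites will be well covered, and the coverage cutoffs remove most sequencing errors.

Could the plasmid add SNPs, given that all reads go in? It contributes roughly 40,000 new split k-mers, but these have no partners in the first isolate, so they count as unmatched sequence. A handful may share all 18 flanking bases with resident DNA by chance. However, the later isolate still carries the resident copy, so a conflicting middle base makes that site ambiguous and it is dropped. Generating false SNPs would take something like replacement of a resident plasmid by a diverged relative, which is not the case here.

The gain will instead appear as a small fall in the shared k-mer fraction, roughly 1 to 1.5% for 40 kb added to a genome of nearly 3 Mb. Duplicates of each isolate should be zero SNPs apart, or very nearly so.

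The expected distance between the isolates is about four SNPs, or slightly fewer if a substitution falls in a repeat or is filtered out.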